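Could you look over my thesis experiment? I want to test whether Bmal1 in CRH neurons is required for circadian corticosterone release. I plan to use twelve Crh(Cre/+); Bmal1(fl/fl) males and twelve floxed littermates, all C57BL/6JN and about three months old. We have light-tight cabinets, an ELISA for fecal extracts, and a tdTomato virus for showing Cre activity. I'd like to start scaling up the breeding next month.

Hold off on scaling up until you have stained for BMAL1. One Cre copy leaves it in paraventricular CRH neurons despite activating viral reporters, so red cells and a normal rhythm would settle nothing. Two copies remove it, roughly halve the hormone's amplitude in darkness, and scatter its peaks. Results differ between labs, so check your colony.

Genotype both Crh alleles and take floxed males with zero, one and two copies. Put colchicine into the lateral ventricles (1 µl per side, 1 µg/µl) and perfuse 24 hours later, at CT 6. Count CRH neurons retaining BMAL1, confirming that their neighbors and the suprachiasmatic nucleus still stain.

For hormones, habituate fresh mice for at least a week in a light cycle, allow 24 hours of darkness, then collect every four hours for three days. Score each mouse's daily amplitude and peak time.

Keep your cross if one copy deletes well. If only two do, use two and add enough homozygous Cre-only males to judge knock-in effects, since evidence of their normality is thin. If they're abnormal, or neither dose works, change deletion strategy.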